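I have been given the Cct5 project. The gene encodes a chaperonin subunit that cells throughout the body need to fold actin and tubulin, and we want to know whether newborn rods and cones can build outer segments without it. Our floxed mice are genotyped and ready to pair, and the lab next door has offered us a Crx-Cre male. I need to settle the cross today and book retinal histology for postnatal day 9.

A rushed cross could make me blame photoreceptors for damage that began elsewhere. If that male carries the 12-kb promoter transgene, Cct5 will also disappear from pigment epithelium and parts of the brain, risking retinal whorls and sickly pups. I will request the 219-kb BAC-Crx-Cre, which should spare those pups the extra damage while still revealing any outer segment failure. Evidence across genes is thin, so I will first cross it to a tdTomato reporter and confirm that photoreceptors glow while the pigment epithelium stays dark.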